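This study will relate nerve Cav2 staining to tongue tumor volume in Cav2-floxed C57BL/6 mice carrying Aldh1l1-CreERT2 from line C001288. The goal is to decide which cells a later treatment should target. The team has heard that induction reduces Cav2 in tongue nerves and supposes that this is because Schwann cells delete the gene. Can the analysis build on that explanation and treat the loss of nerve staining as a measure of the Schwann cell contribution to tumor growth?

The usual analysis would regress tumor volume on nerve staining and credit the slope to Schwann cells, but the dependence could run backward. Deletion in other glia might leave tumors smaller or nerves sparser, lowering the staining. Schwann cell recombination is the likely explanation, given that Aldh1l1 and S100 colocalize in tongue tumor tissue, but it is not established.

The primary analysis will therefore compare Cre-positive mice with identically tamoxifen-treated Cre-negative littermates, treating induced nerves as affected. Nerves will be outlined independently of Cav2, and background-subtracted glial intensity will be averaged per mouse.

To test the explanation, tumor-free tongues from both induced genotypes will be stained for Cav2 and for Schwann cell and axonal markers. Loss limited to Schwann cells will count as targeting. Unchanged staining or accompanying axonal loss will prompt confirmation of brain induction and deleted-allele PCR on nerve.

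Even confirmed targeting would not show that Schwann cells drive growth. We will assign volume differences to Aldh1l1-expressing cells overall and try a more selective driver before choosing a treatment target.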